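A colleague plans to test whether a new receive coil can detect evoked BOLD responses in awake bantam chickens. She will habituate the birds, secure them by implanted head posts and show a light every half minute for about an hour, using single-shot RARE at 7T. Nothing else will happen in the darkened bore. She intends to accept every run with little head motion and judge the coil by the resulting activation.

The acceptance rule needs eye video, since a motionless bird may not be looking. Habituated pigeons can lie with closed eyes, apparently dozing, under these conditions. If chickens do likewise, a weak map would be hard to attribute to the coil.

She should film light-only runs and retain her plan if the birds watch and respond steadily. If they doze, the pigeon procedure is the place to start: withhold water overnight, leave the lower jaw free, and offer about 0.2 ml during each 2 s light. Both restriction and dose need veterinary and ethical approval for bantams.

Fixed pigeons drink with almost no change in head motion or temporal signal-to-noise on this sequence at 7T. Rigid fixation and skull anatomy probably explain the stillness, but chickens need their own check. Her pilot should compare both measures during drinking and rest, test whether sips keep the eyes open, and include water alone.

A coil test doesn't require a purely visual signal. If the birds doze and the pilot is satisfactory, she should add water and report activation to the light and water combined.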